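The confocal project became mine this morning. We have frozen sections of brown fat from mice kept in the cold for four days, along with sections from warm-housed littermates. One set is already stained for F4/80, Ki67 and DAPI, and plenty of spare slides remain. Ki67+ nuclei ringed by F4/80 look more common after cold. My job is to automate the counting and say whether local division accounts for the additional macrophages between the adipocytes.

Before writing any code, I need to know what a double-positive cell is. Monocyte-derived dendritic cells express F4/80 and become abundant in this tissue during cold. Proliferation transcripts sit mostly in dendritic cells, while the accumulating macrophages show few. Even perfect segmentation could therefore count a dividing dendritic cell as a macrophage. An isotype control would look fine, since the antibody is binding its true target.

I will stain the spare slides with a multiplex panel that puts Ki67 and the identity markers on the same section. Cells with both CD64 and MerTK will count as macrophages. Among the rest, CD11c with MHCII will identify dendritic cells, and CD11b with CD209a will pick out the monocyte-derived ones. I will classify cells with the Ki67 channel hidden, assign nuclei in z-stacks, and then score density and Ki67+ fraction for each class in each mouse.

The transcript evidence covers one depot and one time point, so some macrophages may prove to be cycling. Until I see a rise in that class, the existing images show only cycling F4/80+ myeloid cells.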